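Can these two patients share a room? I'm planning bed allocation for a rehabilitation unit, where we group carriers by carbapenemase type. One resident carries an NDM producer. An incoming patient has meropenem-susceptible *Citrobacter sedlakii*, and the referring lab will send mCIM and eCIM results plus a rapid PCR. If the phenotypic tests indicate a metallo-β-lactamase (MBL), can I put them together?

Not on those tests alone. Meropenem-susceptible *C. sedlakii* with extra SED-1 gene copies can be positive in both without an MBL, so you could needlessly expose the newcomer to NDM.

Why does it happen? The mCIM part is understood: the large inoculum lets feeble serine β-lactamase activity use up the disk's drug. SED-1 is the likely enzyme, though unconfirmed. EDTA may hold back the isolate or make the indicator *E. coli* more sensitive, but that remains open. Your next steps are the same either way.

If no MBL gene turns up, request mCIMs with imipenem and imipenem-relebactam in separate tubes (1 µL loopful, 2 mL broth, 35°C, four hours). KPC, NDM and negative controls are needed because no cutoff is established. Even partial zone recovery favors a serine enzyme, without excluding KPC. Ask for sequencing if the answer stays unresolved.

Don't drop precautions for negative PCR, low carbapenem MICs or ceftazidime-avibactam susceptibility, all of which occur with IMP-27. Book a single room with contact precautions until the workup is complete.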